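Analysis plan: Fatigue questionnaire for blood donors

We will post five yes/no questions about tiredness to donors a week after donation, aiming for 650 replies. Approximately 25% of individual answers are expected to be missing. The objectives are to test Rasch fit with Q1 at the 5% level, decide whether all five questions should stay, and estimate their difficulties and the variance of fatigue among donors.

A quick analysis that replaced blanks with rounded model predictions would probably declare this questionnaire faulty even if it were sound. At this level of missingness, that step makes Q1 reject a true model most of the time, including when omissions are completely random.

Our primary analysis will therefore apply marginal maximum likelihood to all observed answers, with nothing imputed. It will supply the reported difficulties and variance. Its false rejection rate is still somewhat high, at roughly 10% when a fifth of answers are missing.

We will check any rejection in two ways. First, donors with at least three answers will have their blanks drawn at random, with P(yes) = 1/(1 + exp(δ − θ)) for difficulty δ and fatigue θ. Other donors will contribute their observed answers. Second, we will test complete questionnaires alone, accepting that this smaller sample may miss real misfit.

If tiredness itself drives omissions, some indices may remain biased, and the report will say so. A question will be considered for removal only if its misfit persists in a check.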